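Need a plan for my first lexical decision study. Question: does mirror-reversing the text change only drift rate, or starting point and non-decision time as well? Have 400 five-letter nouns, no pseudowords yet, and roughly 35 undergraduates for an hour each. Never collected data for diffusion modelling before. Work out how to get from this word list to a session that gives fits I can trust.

Aim for 800 trials per person, 200 per combination of lexicality and orientation, with orientation blocked. Starting point is set before the stimulus appears, so people must know which orientation is coming. Mixing might also add switching time and invite "nonword" answers to mirrored strings just because they look odd, which the fits would attribute to mirror reading.

1. Screen your nouns against SUBTLEX, replacing obscure ones, and generate 400 matched pseudowords with Wuggy. Make extra items for practice.
2. Split the items into two frequency-matched lists and counterbalance orientation, so nobody sees a string twice.
3. Run eight alternating, announced blocks of 100, half words, counterbalancing order. Give 30 normal and 60 mirrored practice trials, since mirror reading improves quickly.
4. Use 500 ms fixation and display each string until response, with a generous 6 s limit to preserve the slow tail.
5. Pilot four people to check that it fits the hour and yields roughly 5 to 20% errors, which help constrain the fits. Stress speed more if errors are scarce.
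6. Keep errors, drop responses under 250 ms, and fit hierarchically in HSSM or brms, with boundaries coded as word and nonword. Let drift vary by lexicality and orientation, and starting point, non-decision time and boundary separation by orientation, since caution may change too.
7. Compare against a drift-only model and check predicted accuracy and RT quantiles. Poor mirrored fits may reflect letter-by-letter reading, which calls for more practice.

Before recruiting, simulate 35 people from your pilot estimates and confirm that you can recover the differences you care about.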